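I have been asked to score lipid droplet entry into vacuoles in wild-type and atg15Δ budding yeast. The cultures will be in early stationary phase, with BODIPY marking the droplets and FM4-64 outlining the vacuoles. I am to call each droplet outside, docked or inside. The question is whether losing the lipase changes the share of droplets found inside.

Every call depends on that outline, and atg15Δ is a strain in which I cannot take it for granted. In early stationary phase it labels later than wild type, with many cells still showing dye at the plasma membrane and in puncta 3 h after washout. A droplet beside a red punctum could pass for docked, while one in an unlabelled vacuole could pass for outside. I could manufacture an entry defect from staining alone.

Our half-hour chase belongs to log-phase work, and delivery is said to be considerably slower at this age anyway. I will give 2 µM dye for 5 min, wash, and wait 3 h. Before scoring droplets, I will tally clean rims and surface or punctate staining in both strains at matched age.

If many mutant cells fail, I can try 5 h, keeping it only if it helps, since they might be stalled rather than slow. Should labelling remain incomplete, I will test viability, report the affected fraction, and score both strains against a validated independent vacuole marker.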